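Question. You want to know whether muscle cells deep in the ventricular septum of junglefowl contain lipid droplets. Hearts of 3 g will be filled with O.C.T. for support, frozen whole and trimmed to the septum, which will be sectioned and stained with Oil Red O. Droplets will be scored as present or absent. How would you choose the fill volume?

Model answer. Freezing a watery filling inside a thin enclosure can split it, probably because the contents expand as the enclosure stiffens. In small bird hearts, even one predicted stroke volume can rupture the right free wall, which is why half that volume is used for measuring wall thickness.

Such a tear matters, however, only if the answer depends on that wall or on chamber shape. Here the free wall is trimmed away, and a split in it can neither create nor remove droplets inside deep septal cells.

An ordinary physiological fill will therefore do. Inject about one stroke volume, roughly 0.55 mL per ventricle for these hearts, then freeze, trim and stain as planned.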